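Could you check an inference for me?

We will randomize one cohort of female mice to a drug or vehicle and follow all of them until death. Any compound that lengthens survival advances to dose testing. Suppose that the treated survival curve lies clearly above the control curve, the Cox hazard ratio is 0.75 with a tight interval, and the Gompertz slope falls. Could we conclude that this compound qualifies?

Your result would come from one batch, and error bars within a batch can't show how the next will differ. Rabbit antibodies, for instance, can vary in potency between cohorts given an identical vaccine, for unknown reasons. In mice, a benefit assigned to the Gompertz slope may be divided quite differently next time, so calling it slower aging requires independent replication.

Your slope might well shift too. But that can only upset a decision that depends on the division, and your rule accepts longer survival by either route.

So yes, it would qualify. Report the survival curves and hazard ratio, state that the drug extended survival, and proceed to dose testing.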